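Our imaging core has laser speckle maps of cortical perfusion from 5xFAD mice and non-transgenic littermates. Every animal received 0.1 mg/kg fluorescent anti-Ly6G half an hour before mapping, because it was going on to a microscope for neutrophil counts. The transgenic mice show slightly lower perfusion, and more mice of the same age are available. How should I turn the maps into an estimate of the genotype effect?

The usual analysis compares group means and assumes that a shared injection cancels out, but this injection may affect only one group. Labelling doses of anti-Ly6G can increase flow in amyloid mice, probably by weakening neutrophil adhesion, while controls have few plugged capillaries to reopen. Speckle imaging never detects the label, yet it records any resulting rescue.

Map your spare mice before they receive antibody, and use that comparison as the genotype effect. Then inject your usual dose and follow the same regions through the half-hour delay and the recording period. Include vehicle-injected animals of each genotype, and test the genotype-by-treatment interaction. This check matters because low-dose evidence is confined to a different amyloid line, and reports from other groups are mixed.

To adjust the existing maps, calculate 1 − (1 − d)(1 + w)/(1 + a). Here d is their fractional deficit, and a and w are the antibody-evoked fractional rises in transgenics and littermates. Carry all three uncertainties through, and compare the answer with your new pre-injection deficit.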